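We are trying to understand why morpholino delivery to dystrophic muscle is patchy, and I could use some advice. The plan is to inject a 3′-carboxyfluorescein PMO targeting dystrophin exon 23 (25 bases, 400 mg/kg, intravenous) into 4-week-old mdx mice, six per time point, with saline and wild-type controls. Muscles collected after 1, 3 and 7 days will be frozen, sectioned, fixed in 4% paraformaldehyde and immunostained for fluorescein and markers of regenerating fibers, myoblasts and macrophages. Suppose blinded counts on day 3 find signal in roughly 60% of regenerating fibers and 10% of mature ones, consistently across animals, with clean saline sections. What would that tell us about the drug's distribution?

The obvious reading is that the PMO accumulates preferentially in regenerating fibers, which are about six times as likely to be positive as mature ones. Blinding, agreement across animals and clean saline sections all support that.

The tag could undo this if it, and not the morpholino, decided where the molecule went. Carboxyfluorescein adds one or two negative charges and roughly 5% to the mass of an oligomer of about 8.5 kDa. The conjugate is still a large, water-soluble molecule that crosses intact membranes poorly, and it is far from the highly charged backbones that drive strong protein binding. The tag might shift overall uptake somewhat, but both fiber types see the same compound, and so small a change is very unlikely to create a sixfold preference.

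The straightforward reading holds. At day 3, detectable drug is concentrated in regenerating fibers and absent from most mature ones, so the scattered pattern of regeneration in mdx muscle is a good explanation for much of the patchy delivery.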